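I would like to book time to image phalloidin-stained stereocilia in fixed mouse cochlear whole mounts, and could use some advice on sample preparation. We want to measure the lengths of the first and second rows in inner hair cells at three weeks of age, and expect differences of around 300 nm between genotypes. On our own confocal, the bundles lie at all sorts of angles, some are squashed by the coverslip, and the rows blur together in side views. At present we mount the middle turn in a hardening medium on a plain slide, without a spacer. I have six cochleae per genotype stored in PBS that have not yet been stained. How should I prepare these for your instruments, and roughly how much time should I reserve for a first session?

The most useful change is to mount with a spacer in a non-hardening medium, since hardening media shrink and pull the coverslip onto the bundles. I'd reserve three hours on an Airyscan or SIM system, with staff assistance. A 300 nm difference is measurable, but confocal axial resolution is only about 600 to 800 nm, so bundle orientation matters greatly.

Prepare just one cochlea per genotype initially, keeping the rest at 4 °C in PBS with 0.02% azide.

- If the bone is still hard, decalcify in 120 mM EDTA for about a day. Take the same position in the middle turn each time, because length varies along the cochlea.
- Remove the tectorial membrane and lateral wall, and cut short pieces that lie flat.
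- Permeabilize in 0.2% Triton X-100 for 15 minutes, stain with Alexa Fluor 488 phalloidin at about 1:200 for one to two hours, and wash three times.
- Mount with bundles facing a #1.5H coverslip, using a roughly 120 µm spacer and a glycerol-based antifade. Keep the tissue close to the coverslip without compressing it, and seal the edges.

We would aim for z-stacks with a 63×/1.4 oil objective, 40 nm pixels and 150 nm steps, with a few microns of margin. Trace each stereocilium from insertion to tip in 3D, because projections shorten tilted ones. Bundles leaning nearly parallel to the coverslip give the best measurements, so set angle and damage criteria beforehand and apply them blind to genotype.

Aim for ten cells per cochlea and three to five stereocilia per row, treating each animal as one replicate. After setup, allow about an hour per cochlea.

If the rows still merge, try cryosections or vibratome sections cut radially, which put the staircase in the imaging plane. SEM is the other fallback, although shrinkage reduces absolute lengths. Bring one of your old slides as well, so that setup doesn't bleach the new ones.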